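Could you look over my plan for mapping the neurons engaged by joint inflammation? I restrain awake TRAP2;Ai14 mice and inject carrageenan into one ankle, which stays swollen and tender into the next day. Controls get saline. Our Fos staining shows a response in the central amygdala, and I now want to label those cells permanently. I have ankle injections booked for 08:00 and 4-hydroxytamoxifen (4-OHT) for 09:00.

Your inflammation lasts all day, but the restraint and needle also excite the central amygdala briefly. At 09:00, their CreER will still be present, so 4-OHT would permanently label those cells too. Start with 13:00 instead. That five-hour delay rests on limited formalin evidence, so check it for carrageenan. Pilot carrageenan and saline at two and five hours, alongside mice given only 4-OHT. Keep the delay at which saline counts approach that baseline while carrageenan counts stay high, even if earlier dosing labels more neurons.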